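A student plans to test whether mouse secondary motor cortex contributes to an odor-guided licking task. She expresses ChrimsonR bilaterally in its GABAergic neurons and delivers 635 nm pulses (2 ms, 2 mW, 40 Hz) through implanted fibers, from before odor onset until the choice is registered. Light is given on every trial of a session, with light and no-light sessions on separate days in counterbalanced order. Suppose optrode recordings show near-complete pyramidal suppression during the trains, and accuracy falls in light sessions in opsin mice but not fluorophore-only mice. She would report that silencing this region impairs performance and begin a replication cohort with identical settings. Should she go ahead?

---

The proposed claim is that silencing this region impairs performance, so the relevant tests are whether the cortex was silenced and whether something else about the light explains the deficit.

ChrimsonR closes relatively slowly, and interneurons might follow a prolonged 40 Hz train imperfectly. The optrode recordings settle the practical point, however, because pyramidal firing is almost completely suppressed during the trains. Heating should be slight, since 2 ms pulses at 40 Hz give an 8% duty cycle and only 0.16 mW on average. Mice can see red light escaping through tissue, which could distract them, but the fluorophore-only animals receive the same illumination and are unimpaired.

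Rebound firing could follow each train, yet the light stays on until the choice is registered, so rebound cannot cause that choice. Giving light on every trial does allow effects to carry across trials, and it may let animals compensate or change strategy. Compensation would tend to shrink the deficit, and any carryover would still be a consequence of the manipulation. These possibilities would matter for a claim about a particular moment within a trial, which she is not making. Counterbalancing makes learning or drift across days an unlikely explanation.

Finally, suppression can extend somewhat beyond the illuminated tissue and alter activity in connected areas. That is an ordinary limit of acute inactivation, and nothing described suggests it is unusually large here. The experiment also leaves open whether the deficit is sensory, decisional or motor, but the word performance covers all three.

She should go ahead with the replication at identical settings. Provided the light effect is reliably larger in opsin mice than in controls, the conclusion as worded is very likely sound.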